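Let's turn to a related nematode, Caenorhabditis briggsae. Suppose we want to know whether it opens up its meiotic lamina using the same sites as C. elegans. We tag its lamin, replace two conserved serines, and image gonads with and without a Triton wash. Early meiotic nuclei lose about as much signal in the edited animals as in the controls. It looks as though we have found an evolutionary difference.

Lamin's solubility and its location can change independently, so a partial defect may escape a Triton test. Before claiming divergence, measure the unwashed gonads. On one central confocal section per nucleus, take rim over interior, using background-subtracted means. For each gonad, divide the early meiotic average by the mitotic average. If controls drop below one and edited animals drop less, those serines contribute after all. We are borrowing from limited C. elegans evidence here, so first verify that normal C. briggsae shows the drop.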